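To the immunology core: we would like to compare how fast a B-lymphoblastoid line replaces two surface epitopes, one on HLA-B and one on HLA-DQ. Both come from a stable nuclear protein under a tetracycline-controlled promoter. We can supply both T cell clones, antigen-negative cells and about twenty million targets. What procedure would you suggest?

Two routes that share a source can only be compared fairly once both are fully supplied. Otherwise, a route that draws on accumulated material is charged for the wait. Switching your promoter on could add days to the DQ figure and exaggerate any class I advantage.

Please send cells already presenting steadily. One treatment can clear both classes and leave the cells able to present again: citrate/phosphate buffer, pH 3.1, for 20 minutes on ice. We will neutralise, wash, fix one aliquot at once and reculture the rest beside unstripped cells.

Samples taken over the first day and the following days will get 1% paraformaldehyde for 10 minutes, then a glycine quench. After checking viability and a near-zero start for both clones, we will report stripped over unstripped recognition, with background subtracted from each.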